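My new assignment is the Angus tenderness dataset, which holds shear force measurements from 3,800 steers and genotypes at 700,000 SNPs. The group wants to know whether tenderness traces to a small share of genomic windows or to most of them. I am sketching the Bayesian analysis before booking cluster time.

The share of windows containing causal loci does not depend on how densely we genotype. I am therefore free to estimate that share, P, with fewer markers, and I have reason to. With nearly 200 SNPs per steer, a common-variance model may include almost every window, probably by fitting noise. Letting variances differ between windows would mostly hand back my starting value, since shrinking a window can substitute for dropping it.

My first job will use some 50,000 evenly spaced SNPs, W windows of 1 Mb and a single effect variance. With w windows included, each iteration will draw P from Beta(1 + w, 1 + W − w). I will launch it from both 0.04 and 0.4 and distrust answers near one or tied to the start. My second job will restore all markers with P locked at the first job's posterior mean.

Tenderness may involve major genes, for which this approach is untested. Before interpreting P, I will check recovery on traits simulated from these genotypes, including some with large effects.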